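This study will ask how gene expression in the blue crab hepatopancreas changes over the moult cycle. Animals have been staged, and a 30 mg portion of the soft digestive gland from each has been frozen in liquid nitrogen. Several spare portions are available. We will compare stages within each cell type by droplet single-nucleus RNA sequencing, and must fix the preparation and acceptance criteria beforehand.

Our provisional preparation will contain no detergent. In frozen shrimp hepatopancreas, thawing in buffer is enough to release nuclei, and the Tween-20 in standard recipes can degrade them once exposed. The support for this is qualitative and comes from shrimp, so we will first process spare crab portions with and without 0.03% Tween-20.

For the detergent-free condition, tissue will go from dry ice into 1 mL of cold buffer containing approximately 75 mM NaCl, 5 mM Tris-HCl at pH 7.5, 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA. One minute of mincing will be followed by 30 seconds of P1000 pipetting and 30 seconds of P200 pipetting. Without further incubation, we will filter at 40 µm and then 20 µm, add wash buffer containing RNase inhibitor, and spin at 500 g for five minutes at 4°C.

We will adopt whichever condition gives free, smoothly outlined nuclei with little debris on staining. Low counts will justify stronger disruption only if nuclei remain visibly trapped, because destruction also lowers yield.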